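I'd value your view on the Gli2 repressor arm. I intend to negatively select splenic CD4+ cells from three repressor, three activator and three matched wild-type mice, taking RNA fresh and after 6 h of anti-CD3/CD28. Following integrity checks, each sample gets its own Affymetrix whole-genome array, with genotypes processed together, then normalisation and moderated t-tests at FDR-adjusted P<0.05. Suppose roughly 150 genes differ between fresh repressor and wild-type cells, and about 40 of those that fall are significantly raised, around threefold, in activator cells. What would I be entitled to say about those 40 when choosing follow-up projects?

Your arrays measure transcript abundance averaged over whatever cells survive negative selection, so it is worth asking what you would see if Gli2 did not regulate these genes within CD4+ cells at all.

The main alternative is a change in the cell mixture. Both transgenes could affect T-cell development, shifting the proportions of memory cells, regulatory cells or residual contaminants. To produce your pattern, a population would have to shrink in repressor preparations and expand roughly threefold or more in activator preparations. That is possible for a minor subset, but it should leave a recognisable cluster of lineage markers among the 40. Unless you see one, regulation is the likelier reading. Nonspecific stress from transgene expression fits poorly, since it would tend to move genes in the same direction in both lines.

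The other limit is that an array cannot distinguish a gene bound by Gli2 from one controlled through an intermediate. These cells have carried their transgenes through development, so some indirect responses are likely. That restricts your wording but hardly reduces the list's value for choosing projects.

You can call the 40 strong candidate Gli2-responsive genes, reduced by the repressor and raised by the activator in CD4+ cells. Their fall in fresh cells is also consistent with endogenous Gli activity supporting their normal expression. You cannot yet call them direct targets. Prioritise by effect size, biological relevance and behaviour at 6 h, confirm your favourites by qPCR in sorted naive cells, and use Gli2 ChIP where a project depends on direct binding.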